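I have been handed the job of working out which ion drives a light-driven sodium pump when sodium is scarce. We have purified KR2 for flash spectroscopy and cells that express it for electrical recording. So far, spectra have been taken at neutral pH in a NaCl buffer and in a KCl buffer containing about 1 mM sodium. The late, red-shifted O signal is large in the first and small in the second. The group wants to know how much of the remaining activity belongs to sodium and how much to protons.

That question leaves out a candidate. KR2 pumps potassium weakly, which matters at around 100 mM. At neutral pH, 1 mM sodium alone gives barely any O, so potassium is my likeliest source, even if published rate constants make the sodium look sufficient. Above all, I need a potassium-free baseline with the same residual sodium.

1. I will replace sodium with N-methyl-D-glucamine (NMG), which is too bulky to be transported.
2. I will compare 110 mM sodium, 1 mM sodium plus NMG, and 1 mM sodium plus potassium at equal pH and ionic strength. In the last buffer, I will assign any excess over NMG to potassium, then check by titrating potassium at fixed sodium.
3. I will confirm transport by whole-cell voltage clamp, varying the intracellular solution because it feeds an outward pump. If currents are tiny, I will add trafficking signals at both termini.
4. I will fit the light-off decay with two exponentials and combine their amplitudes and time constants as τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Below saturation, more substrate should raise the stationary current and shorten τ.
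5. I will vary intracellular pH from 6 to 9 at low sodium, using a known proton pump as a positive control. I expect KR2's stationary current to stay level. Current lost at acidic external pH without slower kinetics could reflect inactivation.
6. I will compare spectra with flash-induced currents at matching sodium and pH, weighting each decay component by its charge, Aτ. O amplitude can change while transport does not, so a missing O would not demonstrate proton pumping.

This reasoning rests on one pump, and results from other labs are mixed, so I must check it on our preparation. A general salt effect remains possible, which is why I am matching ionic strength. Residual sodium may matter at alkaline pH, and I cannot exclude proton transport with very high affinity.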